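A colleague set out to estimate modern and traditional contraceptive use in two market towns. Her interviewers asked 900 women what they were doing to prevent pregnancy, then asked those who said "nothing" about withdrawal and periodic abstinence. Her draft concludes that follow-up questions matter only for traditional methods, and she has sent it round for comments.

The conclusion does not follow, because modern methods had no chance to gain. Women omit these too, and naming implants and injectables can double their reported use in some settings.

Reinterview with the open question, then describe and ask about every method not volunteered. Include women who already named one, refer to the past month throughout, and keep both sets of answers. Using a fixed classification, calculate the changes in weighted shares using only modern methods (ΔM), only traditional methods (ΔT) and both (ΔC). Their sum should equal the drop in nonuse.

Compare the modern gain, ΔM + ΔC, with ΔT for most-effective-method coding, where modern methods should gain more. Then compare it with ΔT + ΔC for any-use coding, where it can still rival the traditional gain. Report both in percentage points.

This pattern has not appeared consistently, so pilot in both towns. Prompted answers can also overstate use, so check large jumps by comparing interviewers and requesting insertion or injection dates.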